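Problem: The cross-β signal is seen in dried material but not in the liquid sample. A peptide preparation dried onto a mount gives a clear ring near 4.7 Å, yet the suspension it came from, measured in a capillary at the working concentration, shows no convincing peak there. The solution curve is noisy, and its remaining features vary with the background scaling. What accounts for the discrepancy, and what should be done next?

Most likely the suspension is too dilute for the peak to show above water. At a few mg/mL, the peptide contributes very little at 4.7 Å, and features that change with background scaling are probably subtraction artifacts. The second possibility is that drying created the β-sheet, so the dried ring alone does not establish the solution structure. The third is that fibrils settled out of the beam, which inspecting the capillary and measuring near its bottom will reveal.

The best next test is a wet pellet. Spin the suspension at about 16,000 g for 30 minutes, or ultracentrifuge if nothing sediments, and seal the pellet in a capillary without letting it dry. Measure the supernatant as background, ideally in the same capillary, collecting repeated frames. Normalize by transmission and fine-tune the scale on the water maximum near 2 Å⁻¹.

A peak near 1.34 Å⁻¹ that survives a 1 to 2% change in scaling shows that the structure exists while hydrated. If a substantial pellet shows it only after drying, drying is the likely cause. Before concluding that it created the sheets, check a matched sample in D₂O for an infrared band near 1620 cm⁻¹, since some hydrated β-sheet fibrils pack in a way that gives no 4.7 Å peak. Dry some buffer alone too, to exclude a salt ring.

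If too little pellets, test the original suspension by circular dichroism or thioflavin T, and check its low-angle scattering for elongated particles. Until then, report cross-β order for the dried material only.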